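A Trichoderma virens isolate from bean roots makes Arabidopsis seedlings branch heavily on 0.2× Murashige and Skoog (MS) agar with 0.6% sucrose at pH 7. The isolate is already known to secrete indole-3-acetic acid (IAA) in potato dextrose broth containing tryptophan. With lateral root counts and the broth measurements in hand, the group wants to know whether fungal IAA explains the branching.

The IAA in a filtrate depends on both the strain and its medium. Even with ample tryptophan, a proven producer can yield none detectable in dilute MS and still stimulate branching on it. The broth result therefore cannot be transferred to the plates, and each step follows from closing that gap.

1. Since medium matters most, vary it. Grow the isolate for 48 hours in potato dextrose broth and in the plate recipe without agar.
2. Since tryptophan is a precursor, it should raise a true IAA signal. Split each mycelium into fresh medium with or without 10 mM tryptophan for 48 hours more, alongside uninoculated controls.
3. Since protonated IAA enters organic solvent, bring 30 mL of filtrate to pH 3 and extract in darkness with 15 mL of ethyl acetate. Dry and redissolve in 50 µL. Extract spiked medium to check recovery.
4. Since several indoles contribute to a bulk Salkowski reading, separate them. Run 5 µL beside indole standards on silica in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Spray with van Urk and Salkowski reagents (1:3) and heat for seven minutes at 90°C.
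5. Since other metabolites can travel with IAA, require matching position, matching colour and strengthening with tryptophan before calling a spot probable IAA.
6. Since appearance does not establish activity, give each extract to DR5::GUS auxin reporter seedlings for 24 hours. Compare leaf and root staining with solvent and IAA controls. Live fungus is no substitute, because it can suppress the reporter in primary root tips.

If only broth is positive, the assays work, but production on the plates is unsupported. Try divided plates with a carbon dioxide control to test volatiles, and verify any benefit in soil. IAA remains possible, since living roots might induce it and traces require mass spectrometry.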